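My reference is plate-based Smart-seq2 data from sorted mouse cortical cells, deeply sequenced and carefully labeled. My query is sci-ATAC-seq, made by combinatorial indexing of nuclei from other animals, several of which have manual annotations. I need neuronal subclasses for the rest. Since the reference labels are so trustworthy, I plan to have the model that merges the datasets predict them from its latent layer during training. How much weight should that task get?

Start with a weight of zero. Plates and combinatorial indexing still leave you with unpaired cells and training labels on the RNA side only. However accurate those labels are, learning to separate them does not ensure that ATAC nuclei land in the right places. An added classifier generally leaves transfer no better, and GLUE tends to get worse even for subclasses that both datasets contain.

Merge the count data without labels, using peaks and peak–gene links in GLUE or bindSC. Afterward, classify each nucleus from its 30 closest reference cells.

The best weight for your particular platforms is not established, but you can check it. Add λ times the RNA cross-entropy to the original loss, and compare against λ = 0 with matching seeds and the same neighbor rule. Tune on some annotated animals, then measure average per-subclass ATAC recall on the others. Switch only for an improvement larger than the scatter between runs. Repeat the check if you change tools, because some, notably scDML, do profit from labels.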